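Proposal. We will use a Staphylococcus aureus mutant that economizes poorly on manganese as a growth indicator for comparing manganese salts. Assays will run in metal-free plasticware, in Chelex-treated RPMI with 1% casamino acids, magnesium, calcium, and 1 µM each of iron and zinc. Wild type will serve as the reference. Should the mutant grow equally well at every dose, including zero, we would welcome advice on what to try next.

Review. Manganese leaching from glass is the customary suspect, but your plasticware excludes it.

The assay depends on the test substance being the only way to satisfy a need. When the medium offers another, the blank reads high and the response flattens. Something similar possibly happens when cells are treated with an inhibitor of sphingosine kinase 1: serum contains the enzyme's lipid product, and selective doses can seem ineffective.

Here the alternative is iron. The 1 µM that you include can by itself rescue this sort of mutant, probably by occupying enzymes that otherwise use manganese, although the mechanism is untested. You might conclude that the salts are unavailable to cells, or abandon a usable indicator.

I would change the medium before changing the strain. Restore only 1 mM MgCl₂ and 100 µM CaCl₂, omitting manganese, iron and zinc. Grow overnight in that base and dilute 1:100. First add each metal separately at 1 µM, expecting the mutant to lag in the base and recover with manganese or iron. Because recovery alone is not specific, verify independently that the defect reflects manganese, by checking that the metal-binding protein calprotectin causes it while a variant lacking manganese binding does not.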